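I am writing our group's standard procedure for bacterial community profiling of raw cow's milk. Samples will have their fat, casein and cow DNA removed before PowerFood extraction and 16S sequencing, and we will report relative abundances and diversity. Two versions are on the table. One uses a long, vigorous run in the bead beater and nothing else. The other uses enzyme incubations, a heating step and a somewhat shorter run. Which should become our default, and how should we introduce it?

Most people would try the long beating first, see ample amplicon and adopt it. Yet PowerFood gives similar amplicon yields from both versions, while beating alone gives smaller Staphylococcus and Streptococcus shares and lower Shannon diversity. Begin with your second version. The enzymes are probably responsible for the difference, but copy the entire procedure before altering any part.

First, set up the extraction.

1. After host DNA depletion, inactivate the DNase and take the remaining suspension, roughly 100 µL.
2. Mix in 450 µL Solution MBL, 100 U mutanolysin and 1 µL lysozyme (25 µg/mL). That concentration can be read as stock or final, so state your reading in the procedure.
3. Incubate for half an hour at 37 °C and 350 rpm.
4. Introduce 10 µL of 12.5 mg/mL proteinase K and allow another half hour at 55 °C and 350 rpm. Extending the digestions to an hour barely changes the profiles.
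5. Give the tubes 10 minutes at 70 °C, then four 30-second beating runs at 6.5 m/s, and finish on the column.

Next, validate it locally, since results vary from one lab to another.

6. Obtain a whole-cell mock community with known proportions of staphylococci, streptococci, Gram-negatives and Corynebacterium.
7. Extract it and your own milk three times with enzymes and three times without, holding incubations, heat, beating and PCR constant.
8. Look for changes in genus shares and Shannon diversity that exceed replicate variation. Count them as improvements if the mock approaches its true composition.
9. On digested mock, compare the setting above with 10 seconds at 4 m/s. Gentler beating can be more accurate overall while recovering too little Corynebacterium.

Write in the setting that comes closest to the mock's composition, and make the enzymes standard unless they add little or worsen that match.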